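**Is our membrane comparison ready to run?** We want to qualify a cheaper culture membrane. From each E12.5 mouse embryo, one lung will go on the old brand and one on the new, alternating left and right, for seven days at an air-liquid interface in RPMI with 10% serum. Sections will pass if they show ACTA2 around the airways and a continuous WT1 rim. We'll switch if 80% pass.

**Best answer:** Differences between embryos would be the usual objection, but your pairing covers that.

Look instead at the pass mark, which borrows its picture of normal from tissue that was never cultured. A stain reports what cells express, and that can change in a new setting even when the cells remain. Your borrowed standard is the WT1 rim. Ordinary explants could fail it on either brand, and you would reject a perfectly good membrane.

After a week in these conditions, WT1 and ALDH1A2 don't reliably outline the mesothelium, even in controls. The evidence is qualitative and the cause unknown. Remove the rim from your criteria, on every surface. Keep ACTA2, and add EMCN if you want vessels, since KDR is unreliable too. Confirm both on independent day-seven explants from the old membrane, with uncultured E14.5 lung in the same run. Then score some old-membrane controls blind, and revise any criterion that calls them abnormal.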